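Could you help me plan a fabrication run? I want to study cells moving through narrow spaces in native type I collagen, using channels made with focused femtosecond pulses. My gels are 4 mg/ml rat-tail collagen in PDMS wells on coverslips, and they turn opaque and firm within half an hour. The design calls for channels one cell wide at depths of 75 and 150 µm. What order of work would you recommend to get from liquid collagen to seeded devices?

Build your schedule around a day's pause between gelation and laser work. Firmness at half an hour does not mean readiness: the pulses create a bubble that forms the lumen, and such young collagen loses the opening when the bubble subsides.

On the first day, anchor the gel by pretreating the wells with aminosilane and then glutaraldehyde. Fill them, including extras, set the collagen and store everything hydrated for approximately 24 hours.

On the second day, use the extras to find the cavitation dose at both depths by varying power over scan speed. Aim for 8 µm, expecting the deeper layer to need its own setting. Pattern the real devices, then hold off judging them until they are free of gas, which sometimes takes two hours. Verify their cross-sections by confocal reflectance and their continuity with 0.5 µm fluorescent beads. Seed last, because cells would block that test.

Treat 24 hours as a workable interval with limited evidence behind it. If you change collagen or want faster turnaround, compare identical channels across gel ages and take the earliest that consistently perfuses.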